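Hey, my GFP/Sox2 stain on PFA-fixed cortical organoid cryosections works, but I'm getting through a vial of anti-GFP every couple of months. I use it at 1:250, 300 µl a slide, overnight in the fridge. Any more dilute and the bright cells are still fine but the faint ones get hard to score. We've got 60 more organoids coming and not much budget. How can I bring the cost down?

Keep the 1:250 and cut the volume. Most of that 300 µl never touches tissue, and 80 to 100 µl will cover a slide if you lay a piece of Parafilm gently over the drop. That makes a vial last about three times as long at the same concentration. If you only have a few small sections per slide, PAP pen rings with 20 to 30 µl each can save even more.

The main risk is drying overnight, so keep the slides level in a sealed box with wet paper towels. Drain off the block well so it doesn't dilute the smaller drop, and float the Parafilm off in PBS the next morning so it doesn't drag the sections.

For the 60 new organoids, I'd also reduce the number of slides:

- Embed four to six organoids per block, at the same depth and in an asymmetric pattern so you can identify them. Mix conditions within blocks, which also evens out staining differences.
- Mount sections close together, stain only the three or four spaced levels you'll score, and keep the spares at −80 °C.

At six organoids per block and two slides per block, the whole set is 20 slides. At 100 µl each, that takes just 8 µl of antibody stock.

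Before committing, stain adjacent sections from a spare block at the old and new volumes, image them with identical settings, and compare the faint cell counts. If the small volume looks patchy or weaker, check for bubbles and try 150 µl.

If you still need savings, try a sample of a chicken polyclonal anti-GFP, since these often work at 1:1000 or beyond, though you'd need a matching secondary. A biotinylated secondary with fluorescent streptavidin may also let you dilute further, at the cost of an extra step and possible background. I'd keep reused antibody for pilots only, because any gradual loss of strength will cost you the faint cells first.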